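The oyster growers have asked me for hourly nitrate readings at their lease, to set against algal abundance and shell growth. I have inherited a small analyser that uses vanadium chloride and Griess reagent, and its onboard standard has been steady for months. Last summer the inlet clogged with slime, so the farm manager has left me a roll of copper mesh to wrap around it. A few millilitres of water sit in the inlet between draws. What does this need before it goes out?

The mesh has to stay off. Vanadium(III) turns dissolved copper into Cu(I), which impairs nitrate reduction and probably destroys the diazonium intermediate before it can become dye. Interference starts around 2 µM copper, and a few millilitres standing against mesh can exceed that within ten minutes. I could lose a third of my signal and blame the algae for taking it up. The onboard standard would stay steady because it never passes through the inlet.

I will fit a 0.45 µm polyethersulfone filter in a plastic holder and guard, well away from brass fittings and copper-painted boats. Regular filter changes will deal with the slime, at an interval I establish on the lease.

If the manager still wants mesh, I will draw the same fresh water through meshed and all-plastic inlets, in replicate, at salinities spanning the tide and with the real standing time. Percentage bias is 100 × (meshed/plastic − 1), which I will judge against replicate scatter. Once we are running, simultaneous bottles taken away from the inlet will check the whole system.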